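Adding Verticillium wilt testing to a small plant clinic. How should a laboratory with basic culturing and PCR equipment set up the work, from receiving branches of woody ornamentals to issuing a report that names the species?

I'd isolate from sapwood, screen colonies by morphology and PCR, then confirm by sequencing. Allow two to three weeks, plus sequencing time.

1. Request three or four living, recently wilted branches, 1 to 3 cm thick and 20 cm long. Log the host, site and symptoms, refrigerate, and plate within two days. Dead wood rarely yields the fungus.
2. Look for sapwood streaking, but plate even without it, since ash often shows none.
3. Disinfect short lengths in 0.5 to 1% sodium hypochlorite for one to two minutes, rinse in sterile water, dry and peel aseptically.
4. Plate about 20 outer sapwood chips per sample, five per plate, on half-strength PDA with 100 mg/l streptomycin. Keep spare wood chilled, and replate on semi-selective NP-10 if overgrown.
5. Incubate at 22 °C in darkness, checking twice weekly for three weeks. Inspect the chips themselves, where whorled conidiophores often appear first. Purify suspects and record their resting structures.
6. Extract colony DNA and run a published assay, such as those of Inderbitzin and colleagues (2013). Test for V. dahliae first, then V. nonalfalfae, especially with dark resting mycelium. Include a reference positive, extraction blank and water, plus a general ITS reaction to show that the DNA amplifies. Keep PCR setup away from cultures and gels. The V. dahliae primers Df/Dr can give the same 490 bp band from relatives, notably the lookalike Gibellulopsis nigrescens, which forms chlamydospores but no microsclerotia. This may depend on conditions, so test known G. nigrescens DNA if available.
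7. Send every Df/Dr-positive isolate, your first few positives from other assays, new host records and any conflicting results for sequencing. Compare with authenticated references, as database names can mislead. ITS confirms the genus, but close species need actin or elongation factor 1 alpha.
8. Report the species, methods and management advice. Use "presumptive V. dahliae" for unsequenced Df/Dr positives, "Verticillium sp." if only the genus is confirmed, and "not detected in the material submitted" for negatives, inviting resampling because infection is patchy.

Before launch, run known positive and healthy branches blind, and exchange some samples with an established laboratory. Direct PCR on kit-purified wood DNA is a useful addition for urgent or poorly culturing samples, giving provisional results in a day or two, but validate it against plating and include an inhibition control.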